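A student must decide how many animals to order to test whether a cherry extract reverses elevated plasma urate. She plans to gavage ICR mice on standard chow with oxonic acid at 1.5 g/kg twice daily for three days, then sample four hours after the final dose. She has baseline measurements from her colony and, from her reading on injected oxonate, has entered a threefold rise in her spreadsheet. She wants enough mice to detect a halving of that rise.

Question 1. Can she calculate the order from this spreadsheet?

She cannot, because injection effects do not scale to gavage. Her schedule can give a treated-to-saline ratio near one, apparently because some uricase stays active. With no rise to reverse, no number of mice would answer her question.

Question 2. How could she obtain an elevation to work with?

She could include 1.5 g/kg inosine in each dose, which gives roughly 120 µM, merely the low end of normal for humans. Alternatively, oral potassium oxonate alone at 250 mg/kg daily for seven days can elevate urate in male Kunming mice, but she would need to assess kidney injury.

Question 3. Where should her final number come from?

It should come from her own pilot, since the evidence is thin and laboratories disagree. If she chooses inosine, she should sample saline, inhibitor, inosine and combination groups at around one, two, four and eight hours. At her chosen time, she sets D to half the measured rise. About 16 × (SD/D)² mice per group gives 80% power at a two-sided 5% level.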